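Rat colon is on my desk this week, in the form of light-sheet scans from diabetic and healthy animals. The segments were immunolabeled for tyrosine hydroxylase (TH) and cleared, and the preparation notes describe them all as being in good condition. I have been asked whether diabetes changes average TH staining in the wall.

Most people would outline an untorn stretch on autofluorescence and take its mean. But muscle can come away almost invisibly, myenteric plexus included, and I might call that neuropathy. I will first reconstruct the coded segments as 3D surfaces, hunt all around for uncovered submucosa, and accept only wall with both myenteric and submucosal plexuses whole. Then I will view TH and clip off the bright bundles entering from outside, which that outline could have kept. The evidence comes from a few neonatal mice, so I will measure my rats both trimmed and untrimmed.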